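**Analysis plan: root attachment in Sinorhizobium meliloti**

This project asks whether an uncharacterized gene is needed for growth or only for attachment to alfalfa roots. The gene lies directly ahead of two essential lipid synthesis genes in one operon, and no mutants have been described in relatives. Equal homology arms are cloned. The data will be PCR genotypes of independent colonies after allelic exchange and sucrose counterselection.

Colony genotypes reflect survival of the whole allele, and even in-frame deletions can reduce essential downstream expression. Zero mutants among n segregants therefore bounds their frequency near 3/n, at 95% confidence, without proving essentiality. We will also build a retained, co-oriented resistance cassette with its own promoter and no terminator, counterselecting with its antibiotic. A verified replacement lacking every intact target copy will count against essentiality. Because promoter rescue remains unproven, we will measure downstream transcripts, and we will attribute attachment defects to the target only if it alone complements them.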